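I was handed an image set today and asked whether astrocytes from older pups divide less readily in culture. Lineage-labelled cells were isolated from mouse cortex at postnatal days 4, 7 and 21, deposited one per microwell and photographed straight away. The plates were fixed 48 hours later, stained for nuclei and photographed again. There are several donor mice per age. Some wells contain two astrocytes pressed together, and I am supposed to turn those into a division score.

The standard move is to count each pair as a recent division, and its weakness is that a pair carries no date. That matters in fixed cortex, where sisters move apart less with age and many apparently remain side by side. Roughly a fifth of labelled astrocytes can still be paired there at three weeks, with proliferation all but over.

Could any of my pairs be left over from the animal? Each well started with one cell, and I have the starting photographs. Any second cell must have arisen during the 48 hours on the plate. Whether the daughters then stay together makes no difference to a count per well. I can score them as divisions in the ordinary way.

1. I will list the wells with one intact labelled astrocyte in the first photograph, dropping empty or misloaded wells. That list supplies my denominator.
2. I will count cells in those wells after fixation, using both nuclei and cell outlines, with donor age hidden from me.
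3. I will mark a well as divided if it holds two or more cells, whether or not they touch. Wells whose cell died or disappeared get their own tally, so that poor survival is visible.
4. For each donor, I will calculate 100 × divided wells / wells starting with one cell.
5. I will compare ages using donor mice as the replicates, and show survival next to the division score.

The axis label will say that this is the percentage of plated astrocytes that divided within 48 hours in culture. If pairs turn up in the day 21 wells, those cells really did divide during the assay, and I will report them that way. The images I already have are enough to answer the question.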